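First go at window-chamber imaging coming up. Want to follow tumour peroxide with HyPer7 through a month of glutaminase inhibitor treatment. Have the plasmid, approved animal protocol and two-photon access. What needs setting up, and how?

Settle the window first: dorsal skinfold chambers usually last two to three weeks, so a month needs a mammary window or staggered cohorts, within your protocol.

- Make a stable, moderately expressing line, plus a redox-insensitive cysteine mutant control.
- Test excitation near 800 and 940 nm, collecting around 500 to 550 nm. Confirm the ratio responds to peroxide and DTT in cells, then fix the settings.
- Learn the surgery from an experienced operator and pilot three mice, including a sensor-free tumour for autofluorescence.
- Take two baselines, randomise to drug or vehicle, and image twice weekly at a fixed interval after dosing.
- Standardise anaesthesia, oxygen, temperature and depth, and relocate fields using vessels.
- Track raw brightness and retest responsiveness in excised tumours from both arms, since prolonged redox stress from the drug might extinguish the sensor. Stain endpoint tumours for 4-hydroxynonenal as an independent damage marker.

Analyse background-subtracted ratios per mouse, sizing groups from the pilot's variability. Report dark tumours as unmeasurable.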